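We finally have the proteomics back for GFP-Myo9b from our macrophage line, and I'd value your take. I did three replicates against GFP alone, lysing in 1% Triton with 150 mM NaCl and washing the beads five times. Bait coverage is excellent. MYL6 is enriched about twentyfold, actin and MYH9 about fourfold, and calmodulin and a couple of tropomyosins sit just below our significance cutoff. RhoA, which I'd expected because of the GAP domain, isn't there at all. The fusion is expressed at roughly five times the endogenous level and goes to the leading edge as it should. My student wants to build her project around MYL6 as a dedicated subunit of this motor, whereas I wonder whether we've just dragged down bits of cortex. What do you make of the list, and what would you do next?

MYL6 is a plausible Myo9b light chain, but these data don't establish it, and "dedicated" overreaches because it also serves MYH9. Actin, MYH9 and tropomyosin do suggest some cortex. Still, twentyfold against fourfold hints at additional direct binding, provided the ratio isn't inflated by missing control values.

Keep calmodulin in the picture, since it is a known Myo9b light chain. Five washes select for the tightest binder, so calmodulin could miss your cutoff yet fill most of the four IQs. RhoA's absence is unsurprising because GAP contacts are transient.

I'd do these in order:

- Compare full-length, IQ-deleted and neck-only baits, blotting for MYL6, calmodulin and MYH9. Run them in 1 mM EGTA and separately in 1 mM calcium, since calmodulin may survive washing in only one. If MYL6 follows the neck independently of MYH9, your student has a good lead.
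- Repeat the pulldown with 5 mM MgATP, latrunculin and a hard clearing spin. Cortical passengers should fall while a subunit stays with the bait.
- Coexpress the motor and neck with MYL6 and calmodulin, then measure stoichiometry and gliding against calmodulin alone. This tests direct binding and function. Titrate each chain into the gliding assay in EGTA, since lost calmodulin may need replacing and excess MYL6 might compete with it.
- Confirm with endogenous Myo9b, since fivefold overexpression can alter light chain occupancy.

Have her frame the project around which light chains Myo9b uses, so it survives either result. I'd postpone MYL6 knockdown, because effects on myosin II would confound any migration phenotype.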